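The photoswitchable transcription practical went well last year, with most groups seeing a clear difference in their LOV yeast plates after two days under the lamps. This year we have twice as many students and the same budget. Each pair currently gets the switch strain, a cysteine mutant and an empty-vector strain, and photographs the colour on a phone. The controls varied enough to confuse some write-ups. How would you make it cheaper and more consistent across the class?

I'd give each pair just the switch strain and the empty vector, on one lit plate and one foil-wrapped plate, and drop the cysteine mutant. The wrapped switch strain is the control that shows light dependence. Cysteine mutants can still respond to long illumination through flavin photoreduction, so that strain may have caused some of last year's confusion. If you have a constitutively coloured strain, add it as a positive control.

Most of the saving will come from sharing plates. Two pairs can use half a plate each, which keeps plate numbers and lamp space at last year's level if each pair previously had its own. Grow one culture per strain from a checked stock, dilute to an OD600 of about 0.5, and hand out aliquots for 5 µl spots placed over a printed template. Pour all the plates from one batch.

Keep lit plates in a single layer at a fixed distance from the lamps, with the wrapped ones alongside, and rotate positions after the first day. Trial the full layout beforehand to catch dim corners or overheating, and keep those plates as spares.

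For photographs, set up one cardboard box with fixed lighting and a grey card, and have students capture both plates in the same frame. Pooling their measurements then lets anyone with a failed plate write up the class result.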